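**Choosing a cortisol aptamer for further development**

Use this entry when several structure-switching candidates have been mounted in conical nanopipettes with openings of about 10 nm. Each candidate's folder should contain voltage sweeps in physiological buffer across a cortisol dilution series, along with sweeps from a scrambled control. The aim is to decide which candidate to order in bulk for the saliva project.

In a rectifying pipette, binding-induced changes in layer charge density and ion permeability add on the low-current branch and tend to cancel on the high-current branch. Ranking candidates by the larger current can therefore eliminate the best one.

1. Calculate r = log10(|I(+V)|/|I(−V)|) in buffer, taking voltage as inner electrode minus bath. Values near −0.5 indicate successful coating and identify positive bias as the low branch.
2. Compare only tips of similar size, because a 20 nm opening can silence a good aptamer.
3. **Score fractional change from the blank near +0.5 V**, because the effects reinforce each other there.
4. Rank by absolute response relative to noise, because either sign is useful. Expansion dilutes charge and should ease ion movement, raising this current. Contraction lowers it.
5. Require a graded response across the concentrations you need, since solution affinity does not reliably predict saturation.
6. Require a flat scrambled control, to guard against nonspecific effects.
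7. Inspect both polarities before ordering, because evidence for the cancellation covers few aptamers and the permeability change is inferred.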